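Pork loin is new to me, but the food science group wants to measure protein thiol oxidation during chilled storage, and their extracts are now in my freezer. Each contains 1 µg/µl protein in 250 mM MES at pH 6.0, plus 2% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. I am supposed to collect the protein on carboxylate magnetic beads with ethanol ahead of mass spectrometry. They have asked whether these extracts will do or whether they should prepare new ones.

These should do, with no added base. Judging by charge alone, I would reject them, yet SP3 typically takes up about 90% or more of the protein from this sort of buffer. Once proteins are unfolded and surrounded by ethanol, their usual solubility and negative SDS coating tell me little.

I will shear the DNA, mix 200 µl of extract with 40 µl of beads at 50 µg/µl, and shake with 400 µl of absolute ethanol. I cannot vouch for stored meat specifically, so I will first compare one supernatant with its input on a gel.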